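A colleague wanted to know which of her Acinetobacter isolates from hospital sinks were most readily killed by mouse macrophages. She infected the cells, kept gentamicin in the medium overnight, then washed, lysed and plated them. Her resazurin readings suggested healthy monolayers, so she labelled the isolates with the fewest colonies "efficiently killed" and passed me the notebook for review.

That label is premature. Bacteria that exit alive die in the gentamicin, and resazurin can miss the few dying macrophages ejecting them. She should wash twice about two hours before harvest, add antibiotic-free medium, then plate both the whole supernatant (S) and the lysate (L). Wherever S/(S+L) is high, few lysate colonies do not prove killing.

Division outside the cells would inflate S, so she should also plate each isolate's macrophage-free supernatant at intervals, since optical density can overlook early divisions. If counts rise within two hours, she needs a shorter window.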